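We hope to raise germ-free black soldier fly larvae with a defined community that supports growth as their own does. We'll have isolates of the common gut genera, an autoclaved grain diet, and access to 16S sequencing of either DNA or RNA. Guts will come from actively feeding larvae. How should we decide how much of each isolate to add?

You will be dispensing cells, so whichever measurement you choose has to serve as a head count. A measurement that also responds to how fast cells are growing confuses vigour with numbers, and leads you to add too many of the vigorous ones.

In a feeding gut, some bacteria are probably packed with ribosomes while others carry few. RNA could thus exaggerate the leader, or rank a different genus first, and you might reject a sound set of isolates because their ratios were wrong. For onion maggots, RNA-based ratios can mean more deaths than germ-free rearing, even though DNA-based ratios of those strains support the larvae. The picture across labs is mixed, and your species needs its own test.

Start with DNA, accepting its dead-cell and copy-number biases. Bead-beat replicate gut pools, sequence V3–V4, and scale your chosen genera's mean abundances to sum to one. Grow the isolates separately, adjust them to equal viable density in nutrient-free buffer, and mix in those fractions. Set the total dose from plate counts of the larvae's usual substrate. Finally, compare survival and weight with natural-community and germ-free containers, and if the mixture disappoints, lower its dominant member before changing strains.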